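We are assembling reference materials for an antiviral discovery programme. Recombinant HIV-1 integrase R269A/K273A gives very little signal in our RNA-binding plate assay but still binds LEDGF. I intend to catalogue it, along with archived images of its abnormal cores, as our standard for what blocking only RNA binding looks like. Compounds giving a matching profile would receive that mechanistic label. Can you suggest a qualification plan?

Qualify it against INI1/SMARCB1 first. This host protein uses the same C-terminal residues as RNA, and R269A/K273A weakens both interactions comparably. LEDGF binds elsewhere, so it cannot warn you.

Assay TAR and INI1 residues 183–304 in parallel, below saturation, at about 100 mM NaCl. Compute (mutant − background)/(wild type − background) for each. An RNA-only label requires INI1 binding to remain near wild type.

Expect instead to catalogue a standard for disruption of the shared surface. Test your compounds against both partners too, because matching its cores cannot establish an RNA-only mechanism.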